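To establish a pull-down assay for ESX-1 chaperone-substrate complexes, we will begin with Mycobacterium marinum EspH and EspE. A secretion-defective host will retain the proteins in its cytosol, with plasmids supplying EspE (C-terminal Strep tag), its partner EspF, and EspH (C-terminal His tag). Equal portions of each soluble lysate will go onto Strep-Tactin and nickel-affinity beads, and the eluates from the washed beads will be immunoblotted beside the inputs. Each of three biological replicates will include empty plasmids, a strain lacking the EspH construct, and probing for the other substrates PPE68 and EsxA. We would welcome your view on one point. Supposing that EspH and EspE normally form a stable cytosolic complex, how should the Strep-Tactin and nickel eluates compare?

I'll follow EspE from synthesis onwards. It is made alongside EspF and cannot be exported, so it should remain available to EspH. Some may be degraded, or aggregate and stay in the pellet, but a stable cytosolic complex should reach the soluble lysate. If EspH stabilises EspE, the strain without the EspH construct may contain less soluble EspE, which the inputs will reveal.

Could the tags spoil the interaction? They would have to abolish most binding or be buried in the complex. Both are short, and nothing given places either C terminus at the interface, so I think that unlikely. An effect on secretion would hardly matter in this host.

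Next I ask who else could take each partner. Any chromosomally encoded, untagged EspH or EspE will compete, forming complexes with only one tag. It would need to greatly outnumber the plasmid product to hide the tagged pair, which is improbable with ordinary plasmid expression. On the beads, each resin captures both free and complexed bait, while surplus partner flows through. A stable complex should survive gentle washing and elute with its bait.

Finally, could EspE reach an eluate without EspH? Nickel does collect unrelated mycobacterial proteins, notably histidine-rich GroEL1, but these should not register on a specific blot. Direct sticking of EspE would show up in the strain lacking EspH-His, while PPE68 and EsxA report general carryover.

I therefore expect both eluates to contain both proteins: EspE-Strep should bring down EspH-His on Strep-Tactin, and EspH-His should bring down EspE-Strep on nickel. The bands need not match, since each eluate favours its own bait, and recovery depends on abundance and resin efficiency. PPE68 and EsxA should appear in the inputs but be essentially absent from the eluates, and nickel should recover little or no EspE without EspH-His.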